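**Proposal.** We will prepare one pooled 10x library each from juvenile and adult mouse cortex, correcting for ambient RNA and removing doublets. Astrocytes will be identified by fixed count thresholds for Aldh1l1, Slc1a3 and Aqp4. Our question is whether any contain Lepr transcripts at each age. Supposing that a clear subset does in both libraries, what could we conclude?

**Review.** Stray transcripts from other cells are the obvious worry, and your ambient correction and doublet removal address it.

Having a single preparation per group made me pause, because anything peculiar to one preparation can masquerade as a property of its group. In mouse droplet data, Cmss1 and Cdk8 can climb across a whole library, which is why they are excluded with Gm42418 and Malat1 before subclustering.

To mislead, however, such genes must help define the cell groups or enter a comparison. Your cells are selected on three named genes and scored for a fourth, within each library separately. Cmss1 and Cdk8 could be much higher in one library without changing that answer.

Run the analysis as written. The result you describe would support the conclusion that some astrocytes in each pool express Lepr RNA.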